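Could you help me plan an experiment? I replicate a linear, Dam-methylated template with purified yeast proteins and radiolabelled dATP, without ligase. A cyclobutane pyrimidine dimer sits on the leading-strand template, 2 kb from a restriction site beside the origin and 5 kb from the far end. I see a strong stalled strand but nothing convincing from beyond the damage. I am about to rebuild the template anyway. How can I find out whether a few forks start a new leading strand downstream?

Re-priming leaves a single-stranded gap that restriction enzymes cannot cut, so you can enrich those daughters by digesting the rest. A single site beside the dimer is tempting, but lagging-strand daughters can also resist a cut about 20 nucleotides downstream. Restart gaps can exceed 85 nucleotides, so cutting farther out helps separate the two.

1. Engineer unique sites for three different duplex-specific enzymes, about 20, 50 and 85 nucleotides past the dimer. This spread matters most.

2. Keep your 5 kb downstream arm. It makes daughters unwound without restart migrate ahead of full-length DNA.

3. Replicate with label, then cut beside the origin to remove variation from scattered start sites.

4. Electroelute the 7 kb full-length band from a native gel. Digest aliquots with DpnI, which removes unreplicated template, plus the nearest enzyme, the nearest two, or all three.

5. Run each digest on a native gel and then in a denaturing second dimension. Within the resistant full-length band, look for a 2 kb stalled strand and a restart strand of 5 kb minus the gap. Okazaki fragments of a few hundred nucleotides reveal lagging-strand contaminants.

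6. Choose the shortest window that removes the Okazaki signal while keeping both long strands.

7. Confirm that both strands disappear with undamaged template and without an essential origin-firing factor, since replication-independent labelling also gives full-length signal.

Do not rely on cleavage at a distant downstream site as confirmation, because lagging-strand daughters are duplex there too. Report your signal as a lower bound, since gaps ending before the farthest site used are lost.

These distances rest on qualitative evidence from one system, so let your three digests decide. Reduced salt with polymerase delta present may also lower contamination, although the reason is unknown.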